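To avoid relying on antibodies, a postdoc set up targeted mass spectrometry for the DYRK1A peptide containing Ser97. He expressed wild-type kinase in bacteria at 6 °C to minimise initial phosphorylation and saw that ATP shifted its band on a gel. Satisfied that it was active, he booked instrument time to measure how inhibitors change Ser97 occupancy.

The shift does not establish that Ser97 reacted. Cold-expressed wild type changes mobility without gaining phosphate there, so no detector will find a response to inhibit. This folding-linked event apparently needs prior activation-loop tyrosine phosphorylation, which cold may suppress as well. He should keep the 6 °C E. coli culture but switch to Y319E or Y319D to imitate that earlier step. Making the same change at Tyr321 causes aggregation. His first injections should compare mutant incubated with and without ATP, to confirm that occupancy starts low and rises.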